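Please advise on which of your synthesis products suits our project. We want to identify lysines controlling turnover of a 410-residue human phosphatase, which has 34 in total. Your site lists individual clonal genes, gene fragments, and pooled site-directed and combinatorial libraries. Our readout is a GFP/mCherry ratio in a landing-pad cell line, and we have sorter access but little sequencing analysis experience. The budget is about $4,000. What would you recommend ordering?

I'd order individual clonal genes, sequence-verified in your landing-pad donor vector. Each can be read directly by flow cytometry, with no sequencing analysis. Single substitutions often miss because neighboring lysines compensate, so start with about a dozen constructs:

- Order wild type and a version with all 34 lysines changed to arginine, which shows that lysines matter if it is stabilized.
- Add six mutants, each replacing one cluster of five or six lysines, grouped using an AlphaFold model.
- Include one replacing only exposed or disordered lysines, in case the lysine-free protein misfolds, and one replacing any ubiquitination sites listed in PhosphoSitePlus. Order the two best-supported sites singly too.

Get a quote for the 1.23 kb inserts, including vector setup, and reserve about a third of your budget for round two. Then split any stabilizing cluster into single mutants or, if only the broad replacements work, restore clusters to the lysine-free version. Several substitutions in a folded domain can sometimes hide a stabilizing one, so retest likely sites from negative clusters singly, especially if the cluster's ratio falls below wild type's.

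Gene fragments are the cheaper alternative if you're comfortable with Gibson or Golden Gate assembly. Pooled libraries become worthwhile for hundreds of variants, with help analyzing the sorted bins.

Before ordering, check that four to six hours of 10 µM MG132 raises the wild-type ratio. Keep codons identical outside the substitutions, and confirm hits by cycloheximide chase with a small lysine-free tag such as HA, since GFP's own lysines can accept ubiquitin.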